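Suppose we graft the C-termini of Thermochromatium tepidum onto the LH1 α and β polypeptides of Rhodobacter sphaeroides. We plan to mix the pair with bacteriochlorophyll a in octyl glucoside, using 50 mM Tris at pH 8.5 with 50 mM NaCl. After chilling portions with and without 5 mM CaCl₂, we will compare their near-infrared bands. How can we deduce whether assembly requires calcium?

Omit the NaCl and compare near 0.02 M ionic strength, avoiding phosphate, which precipitates calcium.

A band appears only when yield exceeds the detection limit. At low salt, this chimera gives a small calcium-free yield, Y, and roughly 3Y with calcium. Near 0.06 M, the first can drop below that limit while the second stays visible, so enhancement reads as necessity.

From I = ½Σcz², with molar concentrations c and charges z, the planned buffer gives 0.014 + 0.050 = 0.064 M. Wild-type yields cannot tell us Y there. We therefore test the chimera itself in Tris alone.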